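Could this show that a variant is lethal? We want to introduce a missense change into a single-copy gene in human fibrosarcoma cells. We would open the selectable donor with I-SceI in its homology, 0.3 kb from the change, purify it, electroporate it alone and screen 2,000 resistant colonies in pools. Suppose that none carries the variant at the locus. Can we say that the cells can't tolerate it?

Best answer: Your argument rests on an absence, and on material that is opened before it reaches its workplace. Exposed material can be lost in transit, and an event that never happened looks just like one that killed the cell. Here the linear donor may be degraded before it recombines, although that mechanism is unproven. A harmless variant could then be declared lethal.

In at least one fibrosarcoma line, pre-cutting reduces resistant colonies about threefold compared with cleavage inside the cell, and an empty screen of your size is unsurprising. Even correctly targeted clones often lose an edit so near the cut. You couldn't conclude anything about lethality.

Rebuild with the cut about 1 kb from the variant, where retention seems better. Deliver 10 micrograms of donor as a circle, along with about 13 micrograms of plasmid expressing nuclear I-SceI, in 0.8 mL. Process a silent change at the same position in parallel, and screen enough colonies, probably tens of thousands, to recover that control repeatedly before interpreting the variant's absence.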